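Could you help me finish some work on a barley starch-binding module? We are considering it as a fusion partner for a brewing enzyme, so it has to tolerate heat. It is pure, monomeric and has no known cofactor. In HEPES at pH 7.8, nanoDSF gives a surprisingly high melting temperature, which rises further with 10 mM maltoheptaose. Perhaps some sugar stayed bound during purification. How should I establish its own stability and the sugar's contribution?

First treat the protein, buffer and maltoheptaose separately with washed, pH-equilibrated Chelex (50 mg/mL, one hour), then remove the resin. Sugar is only one suspect, because stray zinc can survive purification and raise Tm even in proteins needing no metal. Melt treated and untreated samples, with and without maltoheptaose, in triplicate at matched pH and concentration. A drop beyond replicate scatter suggests metal, which you should confirm with 1 mM EDTA and, separately, metal add-back. Take your baseline and sugar shift from the treated samples. Chelex leaves bound sugar behind, so investigate that separately.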